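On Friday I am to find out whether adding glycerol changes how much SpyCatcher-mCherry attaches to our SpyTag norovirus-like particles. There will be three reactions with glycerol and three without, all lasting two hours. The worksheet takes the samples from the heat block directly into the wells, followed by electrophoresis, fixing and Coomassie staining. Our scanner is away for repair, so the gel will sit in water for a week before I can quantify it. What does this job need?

The week's wait makes me think of the warning, drawn from people's bench work rather than publications, that SpyCatcher and tagged particles give inflated coupling values after a long stay in SDS sample buffer. That applies to boiled mixtures left in a tube before electrophoresis. Mine go into the wells straight after heating. By the time the waiting starts, the free partners will be separated into different bands and fixed there, so the delay cannot create conjugate, whatever drives the effect in tubes.

I can follow the worksheet as it stands. I will incubate the six reactions, boil them, load equal amounts, and run, fix and stain the gel on Friday. When the scanner returns, I will take an unsaturated image and subtract the background from each band. Efficiency in each lane will be the conjugate signal over the summed conjugate and uncoupled capsid signals.

I will scan next week and report the difference between the two means, with the spread of the replicates, as the effect of glycerol.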